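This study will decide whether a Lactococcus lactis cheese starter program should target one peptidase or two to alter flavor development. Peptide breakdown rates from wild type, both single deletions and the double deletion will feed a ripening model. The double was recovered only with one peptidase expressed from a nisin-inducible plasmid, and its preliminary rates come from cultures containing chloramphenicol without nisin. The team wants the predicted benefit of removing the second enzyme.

A plasmid needed to build a mutant may be unnecessary for its survival. Retaining it risks leaky peptidase expression, which would make the model undervalue the second deletion.

Before fitting, we will therefore attempt curing by passage without chloramphenicol or nisin. We will verify clones by PCR, sequence the parent and the strain before and after curing, and test additional mutations for effects on growth and peptide breakdown. Model inputs will come from plasmid-free strains grown without either compound. If no healthy, suppressor-free null emerges, we will use rates labeled as depleted and measure residual enzyme.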